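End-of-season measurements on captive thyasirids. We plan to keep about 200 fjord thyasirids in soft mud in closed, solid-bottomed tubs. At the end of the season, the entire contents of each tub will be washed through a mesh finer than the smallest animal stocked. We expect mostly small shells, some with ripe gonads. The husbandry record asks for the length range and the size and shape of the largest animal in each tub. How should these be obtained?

The usual approach is to measure the catch and take its biggest shell as the maximum, which fails if collection leaves big animals behind. That can happen with thyasirids in trench sediment, where cores and sledges can return hundreds of small shells and miss larger ones of a different shape. Here all the mud goes through the sieve, and the question concerns only the animals in the tubs. However deep or scarce a large individual is, it will be collected, so the ordinary procedure applies.

1. Wash each tub out gently and separately, because thin shells break easily and each tub needs its own record.
2. Pick all the residue under magnification and set empty shells aside, so that the range describes living animals.
3. Measure each length to 0.1 mm along the same axis, which keeps the tubs comparable.
4. Photograph the biggest shell beside a scale to document its outline.
5. Enter the range, and record the greatest length as that tub's maximum on that date.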